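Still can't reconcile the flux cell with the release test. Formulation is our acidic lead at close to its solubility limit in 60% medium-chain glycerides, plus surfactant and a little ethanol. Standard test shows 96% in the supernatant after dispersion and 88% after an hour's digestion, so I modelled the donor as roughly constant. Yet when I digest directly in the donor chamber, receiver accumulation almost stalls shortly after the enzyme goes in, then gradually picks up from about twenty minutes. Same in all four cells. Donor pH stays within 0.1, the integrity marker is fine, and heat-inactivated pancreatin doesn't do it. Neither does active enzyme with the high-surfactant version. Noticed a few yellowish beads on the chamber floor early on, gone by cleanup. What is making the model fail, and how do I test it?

The model most likely fails because your two samples fall on either side of a trough. With a lipophilic acid near saturation in medium-chain glycerides, supernatant drug can peak during dispersion, because fine droplets count as aqueous. It can then plunge within minutes of adding enzyme, as drug enters a dense oil and some precipitate, and largely recover by an hour. Your beads are probably that oil. Flux also follows free, unionised drug, so even a constant supernatant percentage doesn't mean a constant driving force.

There are three causes worth separating:

1. Drug is trapped in that oil, possibly because early digestion products briefly exceed the medium's solubilising capacity, though the mechanism is uncertain. Extra surfactant can prevent the oil, which fits your control. Try an intermediate surfactant level or less glyceride.
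2. Digestion products temporarily coat the membrane, which an integrity marker for leaks would miss. Better stirring or a vertical membrane should help.
3. Medium-chain fatty acids cross and acidify the receiver side, weakening the sink for your acid. Check receiver pH during the stall, and strengthen the buffer if it dips.

To distinguish them, digest in a separate vessel, take aliquots just before enzyme and at 2, 5, 10, 20, 30 and 60 minutes, and inhibit immediately with about 5 mM 4-bromophenylboronic acid. Spin part of each at once at 37 °C and assay every layer against an unspun total, keeping the supernatant draw clear of any oil just above the pellet. Expect the low point near 5 minutes.

Run the rest of each briefly against a fresh membrane and receiver, including an inhibitor-only drug control. Low flux from just the early aliquots points to the digest itself. Then move a stalled membrane into undigested formulation with fresh receiver, where continued low flux indicates fouling.

Also collect beads at 5 to 10 minutes, keep them at 37 °C, and assay their drug content, since colour alone proves little. Check them under crossed polarisers for crystals or liquid crystalline texture. A drug-free digest will show whether the beads need drug to form.

If trapping is confirmed, replace the constant donor with a time-varying free concentration and a reversible reservoir. If you can't measure free drug, fit the early and recovered fluxes separately and report cumulative transfer.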